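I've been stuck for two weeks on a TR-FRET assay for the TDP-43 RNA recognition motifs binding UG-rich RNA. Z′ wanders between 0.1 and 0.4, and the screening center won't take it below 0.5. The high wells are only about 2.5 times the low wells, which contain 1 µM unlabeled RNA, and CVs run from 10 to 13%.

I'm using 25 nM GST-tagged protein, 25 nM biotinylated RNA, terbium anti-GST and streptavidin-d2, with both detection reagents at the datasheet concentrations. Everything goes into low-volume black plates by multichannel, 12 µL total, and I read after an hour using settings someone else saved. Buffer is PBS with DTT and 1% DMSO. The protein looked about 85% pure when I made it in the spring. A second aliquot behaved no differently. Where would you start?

I'd start with a protein and RNA cross-titration, because 25 nM protein probably far exceeds your terbium antibody. Protein without a donor then ties up RNA and shrinks the window. Try twofold steps of each from about 1 to 50 nM, keeping the antibody fixed and streptavidin-d2 at one tetramer per two to four RNAs. If less protein improves the window, that's your answer. Include no-protein wells, and add cold competitor before the biotinylated RNA so that slow dissociation can't inflate your lows.

Before reading, check those inherited settings. You want roughly 340 nm excitation, 620 and 665 nm emission, a 60 µs delay, 400 µs integration and an optimized focal height, analyzed as 665/620. Switch to white plates too, since black ones cost you a lot of light.

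Then tackle the scatter. At your present window, 5% CVs would give a Z′ of about 0.65. Compare wells filled from one complete premix with wells assembled separately, and read twice. Disagreement between reads means too few counts, so add flashes. A tighter premix implicates pipetting, so use two 6 µL additions and spin the plate. Either way, add 0.01% Tween and 0.1% nuclease-free BSA to limit sticking.

If the window stays small, check the protein's A260/A280. Much above 0.7 suggests bound bacterial RNA, which calls for repurifying with a high-salt wash and heparin.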